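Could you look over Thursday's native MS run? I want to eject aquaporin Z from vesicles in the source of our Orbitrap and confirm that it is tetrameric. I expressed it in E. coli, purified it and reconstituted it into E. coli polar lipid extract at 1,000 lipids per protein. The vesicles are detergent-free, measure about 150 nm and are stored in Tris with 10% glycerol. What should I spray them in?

Most people would wash out the glycerol and add a strong supercharger, and you should do just that. The choice changes for vesicles made directly from cell membranes, which have only about 30–50 lipids per protein and tend to clump. For those, 5% glycerol offers gentle charging and a steadier spray. Your lipids are bacterial, but you supplied 1,000 per protein, leaving plenty to disperse. Exchange into ammonium acetate, add 0.1% 3-nitrobenzyl alcohol and increase source activation until the protein resolves. Then compare its mass with four times the monomer mass.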